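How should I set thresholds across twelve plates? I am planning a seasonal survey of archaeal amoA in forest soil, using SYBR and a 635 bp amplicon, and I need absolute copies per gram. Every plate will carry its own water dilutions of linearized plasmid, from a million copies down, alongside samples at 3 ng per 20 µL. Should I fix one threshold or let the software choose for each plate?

Plate-to-plate drift is what most people would fear, but having standards on every plate largely handles that. Look instead at what is being compared within a plate: a bare reference and unknowns surrounded by other material. If that difference changes how fast their signals grow, the curves are not parallel on a log scale, and the answer depends on where you draw the line.

In long-amplicon SYBR assays, wells with only traces of DNA, like your standards, can amplify well below the efficiency of DNA-rich ones. Nobody has established why. Your copies per gram would be too high and would shift with the threshold. Fixing the threshold would merely hide this, and the standard-curve slope need not reveal it.

Settle it on a pilot plate. Include carrier DNA lacking your primer sites at 0.05 ng/µL in the one master mix used for all wells. Compare per-well efficiencies for standards and soils in LinRegPCR, starting from data without baseline subtraction. Then recalculate copies at thresholds spanning a tenfold range. If the efficiencies match and the estimates barely move, choose one threshold in the exponential phase and keep that mix for all twelve plates.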